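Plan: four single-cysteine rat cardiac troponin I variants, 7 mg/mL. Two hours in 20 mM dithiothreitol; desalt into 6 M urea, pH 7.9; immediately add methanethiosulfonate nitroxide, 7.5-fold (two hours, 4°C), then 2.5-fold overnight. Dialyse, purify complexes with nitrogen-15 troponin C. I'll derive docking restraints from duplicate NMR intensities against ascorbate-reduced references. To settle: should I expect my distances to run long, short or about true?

Any unlabelled troponin I would form complexes with unbroadened peaks, raising the intensity ratios and lengthening the distances. Is much likely to escape? The protein is roughly 0.3 mM, so the first addition supplies about 2 mM reagent. The cysteine is freshly reduced, the dithiothreitol has been removed, and urea exposes all four sites. At pH 7.9, methanethiosulfonates react with exposed thiols in seconds to minutes, even in the cold, well ahead of disulfide formation. Tenfold total reagent and an overnight incubation should therefore give nearly complete labelling.

Even if 10% escaped, a true ratio of 0.50 would read 0.55. Because distance depends on the sixth root of the relaxation enhancement, that adds only about 0.5 Å, against the roughly ±4 Å usually allowed for docking restraints. The closest residues would retain small peaks, but these are entered only as upper limits anyway.

No labelling correction is needed, and I expect the distances to be about true, within the method's usual few ångströms.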